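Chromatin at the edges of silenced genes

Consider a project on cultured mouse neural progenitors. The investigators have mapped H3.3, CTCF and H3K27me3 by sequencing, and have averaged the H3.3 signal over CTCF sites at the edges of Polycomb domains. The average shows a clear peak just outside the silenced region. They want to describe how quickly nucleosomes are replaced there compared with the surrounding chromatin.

These sites are insulator-bound domain edges, where H3.3 can break from its genome-wide agreement with turnover. In fly cells, low-salt H3.3 peaks at dCTCF boundaries although replacement is locally slower, while at GAGA factor sites both are elevated. That evidence is limited to one cell line and cannot settle the direction in mouse. Report H3.3 enrichment only. To learn the direction, metabolically label new histones in the same progenitors, account for nucleosome occupancy, and compare the peak position with its flanks, analyzing boundary and non-boundary CTCF sites separately.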